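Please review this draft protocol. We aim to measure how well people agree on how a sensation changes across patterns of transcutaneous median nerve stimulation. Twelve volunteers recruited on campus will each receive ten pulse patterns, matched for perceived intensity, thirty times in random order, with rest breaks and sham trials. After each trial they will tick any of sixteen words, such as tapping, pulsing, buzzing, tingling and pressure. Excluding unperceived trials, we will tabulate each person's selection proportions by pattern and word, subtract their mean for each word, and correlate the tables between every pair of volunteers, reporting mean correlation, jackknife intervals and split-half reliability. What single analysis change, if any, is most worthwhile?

I want the correlation to be high when people experience the same changes across patterns and low when they don't. Subtracting each person's word means already prevents agreement arising just because everyone ticks tingling throughout. Intensity matching limits agreement based on strength alone, and random order with breaks should keep adaptation from tracking any one pattern. Thirty repeats give a standard error of at most about 0.09 per proportion, somewhat more after exclusions, and split-half reliability will show whether that noise matters. The 66 pairs aren't independent, but jackknifing over volunteers handles that.

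I am less comfortable with the columns. Correlating tables cell by cell assumes that a word means the same thing to everyone. Suppose two volunteers feel exactly the same shift from discrete beats to a continuous sensation. One moves from tapping to buzzing, the other from pulsing to tingling. Their changes fall in different columns, so their correlation is about zero, even after centring. Each is also highly consistent, so I would see good reliability with poor agreement and wrongly conclude that the sensations are idiosyncratic.

That seems quite likely here. These are campus volunteers with no stated training on the words, and the list contains near synonyms. Allowing several ticks helps, but over 300 trials people will probably settle on a few favourites. I could merge synonyms, though that would impose my own guesses about which words are equivalent.

Comparing patterns within each person avoids this, because the distance between two patterns doesn't depend on which labels carry the difference. It shows whether people agree on which patterns feel alike and which feel different. It cannot establish identical sensory qualities, but it suits a question about change.

Since vocabulary differences could substantially understate agreement, I would compute each volunteer's 45 distances between the ten patterns' word profiles and make the correlation of those distances between volunteers the primary result, keeping the planned analysis as a secondary measure of shared wording.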